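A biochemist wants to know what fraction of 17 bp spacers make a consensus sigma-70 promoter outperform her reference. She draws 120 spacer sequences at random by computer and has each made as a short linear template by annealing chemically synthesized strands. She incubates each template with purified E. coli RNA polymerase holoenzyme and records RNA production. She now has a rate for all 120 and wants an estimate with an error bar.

A variant's chance of entering the data equals its chance of being drawn multiplied by its chance of being recovered. When near-optimal promoters are cloned in cells, the second factor can collapse for the strongest, hiding the upper range. These templates never entered cells, and all were measured, so that factor is one.

The number h that beat the reference is therefore binomial. Estimate the fraction as p = h/120, with standard error √[p(1 − p)/120], or use a Wilson interval if p is near zero or one. No survival controls are needed.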